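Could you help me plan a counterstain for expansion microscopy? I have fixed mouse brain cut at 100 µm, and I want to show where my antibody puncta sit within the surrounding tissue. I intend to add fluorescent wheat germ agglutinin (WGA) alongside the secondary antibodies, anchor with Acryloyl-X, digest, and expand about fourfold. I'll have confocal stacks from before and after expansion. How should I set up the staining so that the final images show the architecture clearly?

What catches my eye is that your WGA depends on Acryloyl-X (AcX) to stay in the gel. In expanded mouse brain, WGA signal is poorly retained with standard anchoring. Neither a bright section nor good antibody retention predicts what will remain. Fourfold expansion already dilutes a label 64-fold, and the loss comes on top of that.

Biotinylated WGA held by streptavidin acrylamide, which carries its own gel anchors, gives a brighter result. The size of the gain isn't established and results differ between labs, so try it on spare tissue first.

1. Permeabilize mildly, stain with 16.7 µg/mL biotinylated WGA for 20 hours at room temperature, and wash.
2. Before gelation, give the section 20 µg/mL streptavidin acrylamide for 20 hours at room temperature, and wash again. Keep free biotin out, because it would occupy the sites your dye needs.
3. With your antibody staining complete, anchor the tissue proteins with AcX. Gel, digest and wash.
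4. Incubate overnight in a biotin-coupled dye, such as 6 µg/mL ATTO643 biotin, leaving that channel free of antibodies. Wash and expand.

Take three adjacent sections. Process one as you originally planned, one as above, and one as above with the WGA omitted. The last reveals endogenous biotin and nonspecific binding. Image all three at matched settings.

Look through the full depth as well. Dye-conjugated WGA reaches only a few tens of micrometers into mildly permeabilized, unexpanded tissue, so penetration needs checking with this version too. If the middle is dim, thinner sections or longer incubations are the first things to try.

If your original stain shows the architecture you need, keep it and save two incubations. If both stains are dim, examine staining and penetration before gelation. If yours is dim and the streptavidin section clearly outshines both it and the control, switch.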